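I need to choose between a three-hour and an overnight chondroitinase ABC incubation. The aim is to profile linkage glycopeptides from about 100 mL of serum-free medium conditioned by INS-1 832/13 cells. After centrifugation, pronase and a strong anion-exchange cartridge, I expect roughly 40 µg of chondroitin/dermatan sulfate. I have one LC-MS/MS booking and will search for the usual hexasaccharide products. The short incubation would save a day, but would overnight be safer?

Overnight is reasonable, but time alone will not secure this digest. Your cartridge also concentrates nucleic acids, which centrifugation and serum-free culture do not reliably exclude. They can inhibit chondroitinase ABC, and material prepared this way from your cells can still carry mostly octasaccharide remnants the next day. Your search would pass over them. The best use of three extra hours is a cleanup before the lyase.

1. Divide the desalted 40 µg into two 20 µg portions. Put each in 50 mM Tris-HCl, pH 8.0, with 1 mM CaCl2 and 2 mM MgCl2.

2. Give each portion 20 mU benzonase and hold it at 37 °C for 2 hours.

3. Inactivate the nuclease with heat, then centrifuge for 2 minutes at 500 × g.

4. Transfer the supernatant to a 10 kDa filter and wash with water three times, spinning at 5000 × g for 5 minutes per wash. If you care about short chains, try a tighter membrane, as they could pass through this one.

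5. Recover the retained chains and start the lyase incubation. The preceding steps together restore digestion and cut oligonucleotide interference. Do not drop the heat or the washes, which may be part of why it works.

6. Search for remnants from six through fourteen sugars, with their sulfated and sialylated variants, because some longer ones can outlast the cleanup. Use a 15 ppm tolerance and confirm the spectra yourself.

7. Add up the signal for each length. If long forms remain substantial or the signal is poor, test more or fresh lyase against a standard. Check for hyaluronan too, since it may compete for the enzyme.

You can widen a search after your booking, but that will not clear oligonucleotides from the run. Do the cleanup in the afternoon, digest overnight, and use the wider list from the start.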